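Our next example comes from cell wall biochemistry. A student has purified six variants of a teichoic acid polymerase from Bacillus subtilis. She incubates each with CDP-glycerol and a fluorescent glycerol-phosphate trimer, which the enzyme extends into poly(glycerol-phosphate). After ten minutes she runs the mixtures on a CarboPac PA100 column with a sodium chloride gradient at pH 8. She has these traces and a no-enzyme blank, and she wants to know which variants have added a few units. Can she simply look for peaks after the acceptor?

Retention of a short chain on an anion exchanger depends on its neutral residues as well as its charges. Galactose pulls a peak earlier, while glycerol-phosphate pushes it later. When a polymerase alternates the two, the shifts can cancel, and five or more repeats may sit almost under the acceptor peak. For such an enzyme, you would score short products on a high-percentage polyacrylamide gel.

Now look at what our student's enzyme adds. Every unit is glycerol-phosphate, so every transfer brings another negative charge, and no neutral sugar offsets it. Her products will elute progressively later, and she can read the traces just as she proposed.

She should overlay each trace on the blank, locate the acceptor, and integrate the new peaks that follow it. Dividing their summed fluorescence by the total for acceptor and products estimates the fraction extended. A variant that gives later peaks absent from the blank is active, and she can compare conversions at equal enzyme concentration and reaction time. The column answers her question.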